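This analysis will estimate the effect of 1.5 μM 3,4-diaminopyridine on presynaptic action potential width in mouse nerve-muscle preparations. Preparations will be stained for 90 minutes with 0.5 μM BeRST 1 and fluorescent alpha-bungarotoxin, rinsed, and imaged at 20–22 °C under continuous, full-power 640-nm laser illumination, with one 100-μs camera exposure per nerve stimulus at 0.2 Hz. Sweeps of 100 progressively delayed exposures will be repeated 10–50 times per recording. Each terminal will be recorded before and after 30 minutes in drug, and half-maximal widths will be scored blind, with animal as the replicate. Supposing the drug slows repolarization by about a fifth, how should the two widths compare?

Blocking presynaptic potassium channels with 3,4-diaminopyridine should broaden the spike. If only the falling phase slows by a fifth, half-maximal width should rise by somewhat less, roughly 10–20%. The comparison assumes that the terminal otherwise remains unchanged.

The timing makes that doubtful. At 0.2 Hz, one 100-exposure sweep takes 500 seconds, so 10–50 sweeps take about 1.4–7 hours per recording. The laser stays at full power throughout, although the camera collects for only 0.1–0.5 seconds in total, or one part in 50,000. BeRST 1 is relatively photostable, but hours of intense excitation of a membrane dye are likely to bleach it and generate reactive oxygen species beside the channels being studied. The resulting leak, depolarization and altered gating typically make spikes smaller and broader, and can end in conduction failure. A drift of only 10% would rival the drug effect, and this exposure could readily exceed that. Because the drug recording always comes second, neither pairing nor blind scoring removes it.

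Bleaching also affects the reconstruction, since later points in the waveform are collected later in each sweep. Baseline correction can remove much of that tilt, but cannot restore lost signal or a damaged terminal.

The second width will therefore probably be larger, if it remains measurable, but the difference cannot be read as the drug's effect and may well exceed the expected 10–20%. The laser should be gated to a millisecond or so around each exposure, cutting the dose several thousandfold, with the lowest workable power and fewest sweeps. Vehicle-treated terminals should follow the identical schedule, and early and late baseline sweeps should agree in width. Once those controls are stable, a broadening of roughly 10–20% can be attributed to the drug.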